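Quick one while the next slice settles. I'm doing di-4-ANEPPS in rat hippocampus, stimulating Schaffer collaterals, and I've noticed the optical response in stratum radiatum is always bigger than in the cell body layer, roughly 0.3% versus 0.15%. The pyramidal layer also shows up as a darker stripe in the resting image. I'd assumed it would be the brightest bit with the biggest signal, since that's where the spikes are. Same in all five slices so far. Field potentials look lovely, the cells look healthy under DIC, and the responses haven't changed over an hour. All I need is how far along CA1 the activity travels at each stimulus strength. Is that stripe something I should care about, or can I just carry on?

You can carry on. That is the normal appearance of a hippocampal slice stained with di-4-ANEPPS.

The dye labels membranes, so brightness follows membrane area. Stratum radiatum is packed with fine dendrites, axons and glial processes, whereas the pyramidal layer is mostly unstained cell interior, hence the dark stripe. Radiatum also gives the larger fractional change because the Schaffer synapses depolarize a lot of dendritic membrane there. Somatic spikes are brief and slightly out of step, so they contribute less than you might expect.

For measuring spread:

- Run a row of equal boxes, about 50 to 100 microns wide, along mid radiatum, using the stripe as a guide to keep them at the same distance from the cell bodies.
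- Use one threshold for the fractional change throughout, such as three times the baseline standard deviation, and average the same number of sweeps at each strength.
- Plot amplitude against distance too, since a larger response stays above threshold farther out even if its spatial profile is unchanged.

Check that your strongest response ends within the field of view, and describe the result as the spread of depolarization, since the radiatum signal is mostly synaptic and doesn't establish where cells fired.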